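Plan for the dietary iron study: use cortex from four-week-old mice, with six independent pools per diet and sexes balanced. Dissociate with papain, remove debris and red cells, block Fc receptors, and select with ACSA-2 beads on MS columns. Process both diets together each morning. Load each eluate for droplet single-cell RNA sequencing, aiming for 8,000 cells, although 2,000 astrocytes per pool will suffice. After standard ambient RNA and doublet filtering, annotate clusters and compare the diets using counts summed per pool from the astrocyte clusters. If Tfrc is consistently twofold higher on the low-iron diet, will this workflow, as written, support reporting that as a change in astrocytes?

We should ask whose RNA this would be, because brain endothelial cells express much more Tfrc than astrocytes and could raise it when iron is scarce. ACSA-2 selection enriches astrocytes without making them pure, and endfeet can bring bits of vessel along. If we were sequencing the eluate in bulk, a change in vascular content or expression could pass for an astrocyte response.

Here, though, we assign identity cell by cell, so endothelial cells, oligodendrocytes and other passengers form their own clusters and stay out of the sums. What we are really relying on is that counts in an astrocyte droplet come from the astrocyte. The best case against us is that endothelial RNA leaks into the suspension, or that small vascular fragments travel with astrocytes and escape doublet detection. But to double the summed signal, that residue would have to add as much Tfrc as the whole baseline, consistently across pools, after debris removal, enrichment and both filters. Droplets with substantial vascular material would also carry Cldn5 and Flt1, which ordinary annotation picks up. We might get a little carryover, but it is a poor explanation for a twofold change.

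Could the preparation favour different astrocytes on each diet? Papain and bead selection do impose some bias, but we have no particular reason to expect one that doubles Tfrc. Handling both diets together each morning spreads dissociation stress and day effects across the comparison, and the sexes are balanced. Iron shortage also stabilizes Tfrc messenger RNA through the iron regulatory proteins, so the direction makes sense for astrocytes themselves.

As for numbers, we need only a quarter of our 8,000 cells to be astrocytes, which is comfortable after enrichment. Summing 2,000 cells handles a modestly expressed transcript, and six independent pools per diet give us real replication.

Yes, we can run the workflow as written and report a consistent twofold rise as increased Tfrc expression in cortical astrocytes on the low-iron diet. We can be confident in that attribution without adding any steps.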